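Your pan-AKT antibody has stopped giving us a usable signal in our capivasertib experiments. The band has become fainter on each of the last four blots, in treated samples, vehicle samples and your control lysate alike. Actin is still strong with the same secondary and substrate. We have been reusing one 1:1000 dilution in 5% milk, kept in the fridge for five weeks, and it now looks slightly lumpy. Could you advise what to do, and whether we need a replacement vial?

You probably don't need a new vial. Lumpy, five-week-old milk has likely spoiled, and reuse also depletes the antibody. The fading control lysate and strong actin point away from capivasertib or your detection reagents.

1. Discard the old dilution and wash or replace its container.
2. Briefly spin the stock vial and prepare a fresh 1:1000 dilution in the datasheet's diluent, or 5% BSA in TBST.
3. Incubate overnight at 4°C on a new blot that includes a fresh aliquot of control lysate.

If the band returns, carry on with fresh dilutions, and repeat any faded blots you meant to quantify. If it stays faint despite good Ponceau staining, send us the lot number, storage history and images so we can look into a replacement.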